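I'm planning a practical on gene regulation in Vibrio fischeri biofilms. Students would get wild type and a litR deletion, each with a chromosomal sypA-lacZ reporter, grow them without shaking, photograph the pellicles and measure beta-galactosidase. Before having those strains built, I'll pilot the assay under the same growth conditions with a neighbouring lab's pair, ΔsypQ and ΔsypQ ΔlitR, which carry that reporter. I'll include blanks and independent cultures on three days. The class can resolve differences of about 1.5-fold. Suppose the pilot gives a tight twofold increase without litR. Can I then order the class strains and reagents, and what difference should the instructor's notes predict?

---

What must be true for the pilot to predict the class result? Losing litR must change reporter activity by the same amount with and without sypQ. The medium, reporter and growth conditions match. Does the state of the cells match too?

I doubt it. SypQ is a glycosyltransferase needed to make the Syp polysaccharide. The pilot strains should not form normal cohesive pellicles. The class strains are meant to form them, and the litR mutant probably forms the stronger one. So the class comparison contains a difference in growth form that the pilot largely removes.

Could that matter for a transcriptional reporter? SypQ is not a transcription factor, which argues for little effect. But in a static culture, a pellicle changes where the cells live. They meet different oxygen levels, nutrients and local densities. Polysaccharide production could also feed back on syp expression. Then there is the measurement. Cohesive cells resist pipetting and distort the optical density used for normalisation. Students could end up sampling mostly the cells left beneath the pellicle. These effects would fall unequally on the two strains and could shrink or even reverse the difference.

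Would blanks or three independent days catch this? No. They address background and repeatability, and every replicate still lacks sypQ. Is there room for error? There is little. Twofold needs to fall by only a quarter to reach the class limit.

I would not place the full order on that pilot. I see a substantial risk that the result will not transfer, though I cannot say that it will fail. Have just the two class strains built, and run them with the exact student sampling method before buying the class reagents. The notes should predict the difference measured in that run. Until then, they should give twofold only for the ΔsypQ background and allow that the class pair may show no resolvable increase.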